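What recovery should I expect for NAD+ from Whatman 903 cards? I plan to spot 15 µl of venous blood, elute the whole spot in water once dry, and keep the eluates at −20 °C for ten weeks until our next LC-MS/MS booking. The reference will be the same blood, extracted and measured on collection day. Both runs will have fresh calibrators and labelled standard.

Best answer: Your calibrators and standard should handle drift between runs. Notice instead that one side of your comparison spends weeks in the company of its own enzymes. Whenever that happens, compounds may be consumed or created before you count them. In yeast membrane assays, for example, native enzymes split a fatty acid product so quickly that it seems hardly to have formed.

Here the known movement is upward, probably through synthesis from related metabolites. NAD+ drops on the card, but stored water eluates can reach about 1.5 to 2.7 times their initial level. Your apparent recovery could well exceed 100%, concealing real losses. For the same reason, a high value from such an eluate can't exclude deficiency.

The rise is too variable to divide out. Measure some eluates on collection day to get true recovery. Mix any that must wait with two volumes of acetonitrile before freezing, and check that they retain 85–115% of their fresh value.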